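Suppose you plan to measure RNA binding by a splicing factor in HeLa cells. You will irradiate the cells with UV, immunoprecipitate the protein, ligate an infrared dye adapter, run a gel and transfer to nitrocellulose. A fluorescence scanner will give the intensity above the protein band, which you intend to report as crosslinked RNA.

**Must all that fluorescence depend on crosslinking?**

No. In biotin-labelled human eCLIP, unirradiated immunoprecipitates give signal on some nitrocellulose, typically a tenth of the crosslinked amount. Infrared detection may give different levels.

**How should you check?**

Immunoprecipitate from equal numbers of irradiated and unirradiated cells. Scan both on your own membrane and compare the same region.

**Does a faint unirradiated lane spoil the experiment?**

Not by itself. Input-normalized eCLIP enrichments generally tolerate it, though other protocols need their own validation. If the crosslinked lane clearly dominates, proceed and report both intensities.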